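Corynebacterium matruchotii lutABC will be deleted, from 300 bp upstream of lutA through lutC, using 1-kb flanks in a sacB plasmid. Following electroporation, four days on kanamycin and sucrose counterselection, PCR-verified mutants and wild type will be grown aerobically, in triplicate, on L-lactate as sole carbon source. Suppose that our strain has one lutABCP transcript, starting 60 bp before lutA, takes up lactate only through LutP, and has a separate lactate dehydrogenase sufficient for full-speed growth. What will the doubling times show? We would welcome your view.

Your mutant will differ from wild type by more than lutABC. The transcript starts 60 bp before lutA, so deleting from 300 bp upstream also removes the start site and promoter. The lutP coding sequence survives and your PCR will look correct, but nothing remains to drive it. Since LutP is the only uptake route, the separate dehydrogenase will have no substrate. Read-through from upstream could supply some transporter, but it would have to be fortuitously strong to support normal growth.

A stray mutation or damage to the upstream gene is also possible. Check the annotation across those 300 bp, although either would have to impair growth substantially to matter, and neither is likely to rival the loss of uptake.

I expect wild type to grow normally and the mutants to grow barely or not at all, probably with no measurable doubling time. That would look like a requirement for LutABC, but would reflect lost lutP expression. Instead, make an in-frame deletion that keeps the promoter, leader and lutP ribosome-binding site, and confirm lutP transcription. On your assumptions, that strain should double at the wild-type rate. Expressing lutP alone should likewise rescue the original mutant.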